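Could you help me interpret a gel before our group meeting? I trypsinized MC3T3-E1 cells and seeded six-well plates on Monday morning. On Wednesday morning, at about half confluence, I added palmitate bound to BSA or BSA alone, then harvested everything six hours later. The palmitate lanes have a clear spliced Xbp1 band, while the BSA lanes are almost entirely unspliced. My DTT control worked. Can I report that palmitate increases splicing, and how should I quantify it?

A hasty reading would blame a six-hour spliced band on cell handling and discard a sound result. Replating does cause splicing in MC3T3-E1 cells as they attach and spread, with a peak around six hours after seeding and recovery by 24 hours. That matters when cells are plated and assayed on the same day.

Your six hours are counted from the addition of palmitate. The cells had been in their wells since Monday, so they had two days to settle before treatment. The nearly unspliced BSA lanes agree with that. You need no extra recovery period or change of dissociation reagent.

Go ahead with the ordinary analysis. Measure the spliced (S) and unspliced (U) bands on an unsaturated image, and calculate S/(S + U) for each lane. Compare palmitate with the BSA wells harvested alongside it, and report both fractions along with any fold change. Show DTT as the positive control. If the difference holds across independent cultures, you can report that palmitate increases Xbp1 splicing under these conditions.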